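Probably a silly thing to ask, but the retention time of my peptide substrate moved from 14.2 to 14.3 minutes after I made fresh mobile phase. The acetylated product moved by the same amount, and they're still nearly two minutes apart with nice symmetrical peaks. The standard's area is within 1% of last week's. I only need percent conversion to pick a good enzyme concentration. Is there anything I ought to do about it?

No, you can carry on. A 0.1 minute shift at 14 minutes is less than 1%, which is normal for fresh mobile phase. Both peaks moved together, they're well separated and the standard's area is steady, so your conversion figures won't be affected. Just make sure that the integration windows still catch both peaks.

Calculate percent conversion as product area divided by the sum of substrate and product areas, times 100. If you want initial rates later, pick an enzyme concentration that gives about 10 to 20% conversion in your usual reaction time, in the range where doubling the enzyme roughly doubles the product.

I'd only look at the HPLC if the retention times kept drifting from run to run on the same mobile phase, or the peaks began to broaden or merge.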